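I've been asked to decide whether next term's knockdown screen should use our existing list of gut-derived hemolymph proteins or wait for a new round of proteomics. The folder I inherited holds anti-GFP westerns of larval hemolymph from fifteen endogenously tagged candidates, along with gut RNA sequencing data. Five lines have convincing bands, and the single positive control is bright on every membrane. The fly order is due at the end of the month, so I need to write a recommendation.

These blots can overlook half or more of proteins that really circulate, so five of fifteen cannot yet justify replacing the list. I'll run at least five known hemolymph proteins with matching tags and varied abundance, size and processing, under identical conditions. Detected controls divided by all controls tested gives me a rough sensitivity, s.

If 15 × s is near five, these blots give me no reason to start over. If it is much higher, I'll question the list, after checking that my controls weren't simply easier. I won't discard blank candidates because their RNA is plentiful.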